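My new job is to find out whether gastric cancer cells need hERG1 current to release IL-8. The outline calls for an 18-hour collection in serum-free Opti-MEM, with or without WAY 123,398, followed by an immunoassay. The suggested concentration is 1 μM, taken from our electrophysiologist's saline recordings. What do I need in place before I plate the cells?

I need proof of block in that medium. In HEK-cell recordings, 1 μM WAY loses much of its effect on hERG1 after 15 minutes in warm Opti-MEM, so unchanged IL-8 could mislead me. I'll leave this dose and a higher one on my cultures for 18 hours, then test the media on voltage-clamped hERG1 cells against drug-free medium. If block falls, I'll extend the dosing until it holds, checking specificity in a hERG1-negative line that expresses EAG channels. Until I've seen strong block, any null goes down as inconclusive.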